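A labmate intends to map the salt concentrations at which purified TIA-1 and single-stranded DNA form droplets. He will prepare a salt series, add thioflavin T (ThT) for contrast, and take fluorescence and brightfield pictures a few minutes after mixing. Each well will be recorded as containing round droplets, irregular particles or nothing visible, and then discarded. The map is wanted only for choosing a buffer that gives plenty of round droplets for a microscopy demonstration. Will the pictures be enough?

What matters here is that ThT serves only to make droplets visible. He is asking whether they are present and what shape they have, and pictures answer both questions directly. Fresh TIA-1 droplets take up the stain, so it suits the purpose, and brightfield gives him a view that doesn't depend on the dye.

Such pictures mislead when they are used to decide whether or when amyloid forms. This same mixture can develop fibrils over days while its droplets look unaltered, and that question requires a bulk ThT curve backed by electron microscopy. His map makes no claim about fibrils, so neither measurement would affect his choice.

He should keep protein, DNA and dye concentrations constant across the series, image each well at the same interval after mixing, and use fixed settings below saturation. He can then score the wells in his three categories, describing the fluorescent objects simply as stained droplets or particles.

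The plan can go ahead as written, and he should pick the buffer that gives abundant round droplets.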